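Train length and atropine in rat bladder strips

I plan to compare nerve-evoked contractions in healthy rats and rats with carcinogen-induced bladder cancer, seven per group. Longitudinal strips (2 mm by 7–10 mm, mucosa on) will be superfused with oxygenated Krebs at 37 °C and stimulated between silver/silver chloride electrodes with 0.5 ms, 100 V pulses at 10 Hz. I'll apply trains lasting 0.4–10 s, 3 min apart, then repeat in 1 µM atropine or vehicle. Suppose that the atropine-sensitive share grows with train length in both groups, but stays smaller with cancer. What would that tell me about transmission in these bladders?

The obvious reading is that cancer shifts the balance of transmission away from acetylcholine. Rat bladder nerves release both ATP and acetylcholine. ATP acts quickly through P2X1 receptors and dominates brief trains, then its effect fades, while the slower muscarinic response builds as stimulation continues. An atropine-sensitive share that grows with train length fits that pattern.

This reading could be undone if the pulses excited the muscle directly. Such a contraction would survive atropine and be mistaken for non-cholinergic transmission. To explain your group difference, though, it would have to be a substantial part of the response and larger in the cancer strips. That is unlikely with 0.5 ms pulses. Smooth muscle has a long membrane time constant and generally needs pulses of several milliseconds or more, whereas nerves fire readily at this width. The 100 V setting sounds high, but much of that voltage is lost at the electrodes and across the solution, and settings of this order are ordinary for field stimulation. Adding 1 µM tetrodotoxin at the end is the routine confirmation, and I would expect it to abolish nearly all of the response. Your vehicle strips already account for rundown between the two series.

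The straightforward interpretation therefore holds. Both groups recruit more cholinergic contraction with longer trains, but the cancerous bladders rely proportionally less on it and more on non-cholinergic, probably purinergic, transmission. Because this is a share, report the absolute atropine-sensitive and atropine-resistant forces too, which will show whether the cholinergic component fell, the other rose, or both occurred.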